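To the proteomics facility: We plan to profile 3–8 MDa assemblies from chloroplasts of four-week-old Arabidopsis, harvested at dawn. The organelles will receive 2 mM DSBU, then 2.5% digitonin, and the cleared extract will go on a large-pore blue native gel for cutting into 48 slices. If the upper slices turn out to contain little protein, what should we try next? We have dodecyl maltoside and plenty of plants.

Reply: Your workflow strengthens the material first and asks a mild reagent to take it apart afterwards. Bonds that secure an assembly can also fasten it to its surroundings, so getting it out may become harder than keeping it whole. DSBU probably does this to the crowded thylakoids. The mechanism is unproven, but digitonin recovery does fall as the dose rises. Sparse upper slices could therefore suggest that your assemblies are rare or broken when they have gone out with the pellet.

More digitonin won't rescue them, and even 2% dodecyl maltoside releases mostly material below 2 MDa. Go straight to SDS, and trust the covalent links to keep the subunits together.

Use 1 mM DSBU for two hours, then add an equal volume of buffered 2% SDS to give 1%. Leave for 20 minutes at room temperature and spin for two minutes at 20,000 × g. Bring us an unlinked SDS extract too, so we can check that the heavy signal requires DSBU. We will load 20 µg chlorophyll per lane and run the large-pore gel with 0.1% SDS in the cathode buffer and no Coomassie anywhere.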